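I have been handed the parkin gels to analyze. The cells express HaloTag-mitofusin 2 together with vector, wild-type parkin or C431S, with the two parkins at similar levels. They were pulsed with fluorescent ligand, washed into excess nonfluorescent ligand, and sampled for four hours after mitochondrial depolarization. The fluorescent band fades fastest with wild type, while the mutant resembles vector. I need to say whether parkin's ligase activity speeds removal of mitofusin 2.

My first question is whether the mutant could preserve this band for some other reason. Parkin also represses transcription, and changing C431 can remove that activity. This matters when the readout is total protein, since renewed synthesis can look like blocked degradation. For such data I would want intact parkin carrying a nuclear export signal, along with mRNA measurements.

Here, though, fluorescence marks only molecules that existed during the pulse. Anything made afterward takes up the dark ligand and is invisible. A change in mitofusin transcription cannot refill the band, and normalizing each series to its own starting signal removes differences in initial abundance. The ordinary mutant comparison answers the question, and I need no new construct.

I will correct for loading, divide by time zero and fit each replicate's decay. I will include the higher fluorescent species so that I do not count a ubiquitin shift as removal. If the curves are exponential, half-life is ln(2)/k. Reproducibly faster loss with wild type than with C431S or vector supports ligase-dependent turnover, and I will report it that way.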